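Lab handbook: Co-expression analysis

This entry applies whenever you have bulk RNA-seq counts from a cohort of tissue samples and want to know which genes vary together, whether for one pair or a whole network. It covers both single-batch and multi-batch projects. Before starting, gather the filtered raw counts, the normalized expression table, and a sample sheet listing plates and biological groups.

1. Correlate every normalized gene with log raw library size (Spearman), whatever the PCA shows. Many genes are not proportional to library size, so one factor per sample leaves or creates trends that can invent or hide strong correlations.
2. Check both tails against ±2/√n for n samples. About 95% fall inside by chance. If dependence is negligible, retain ordinary scaling.
3. Otherwise, start RUV-III from log raw counts, Y. In each biological group and plate with at least 12 samples, average the three largest and three smallest libraries separately. Their contrast captures unwanted variation.
4. Centre each pair and take the top k right singular vectors as α, which gives each gene its own response.
5. Estimate each sample's unwanted variation as W = Yc·αcᵀ(αc·αcᵀ)⁻¹, where c marks biologically stable control genes and Yc is centred. Correlate genes in Y − Wα.
6. Use the lowest k that removes dependence and preserves known biology, because overcorrection loses signal. Without usable groups, regress each gene on log library size instead.
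7. Validate key pairs on another platform, since either correction can erase confounded biology.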